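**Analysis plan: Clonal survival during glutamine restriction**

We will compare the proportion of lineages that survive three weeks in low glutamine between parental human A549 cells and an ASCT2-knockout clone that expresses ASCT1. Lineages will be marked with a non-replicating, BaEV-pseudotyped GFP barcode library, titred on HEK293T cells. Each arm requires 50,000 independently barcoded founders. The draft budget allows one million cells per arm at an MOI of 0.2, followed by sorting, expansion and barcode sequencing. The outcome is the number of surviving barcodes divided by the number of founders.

**Rationale.** Founder numbers will be measured in each arm, because the nominal MOI cannot supply this denominator. The HEK293T titre is dominated by ASCT2. Although human ASCT1 is a listed BaEV receptor and supports fusion, it can leave the effective titre a thousandfold lower or worse. The draft design might therefore give about a hundred knockout founders or fewer. Dividing by 50,000 would make failed delivery look like lineage extinction, and a modest dose increase would not prevent this.

**Envelope.** Our question does not depend on the entry route, so we will use a VSV-G version of the library in both arms if it is available. The following checks will apply to whichever stock we use.

**Pilot.** The estimated penalty rests on little evidence, none of it from our clone. We will test MOIs of 0.2, 1, 3 and 10 on the knockout and parental cells. For BaEV, an ASCT1/ASCT2 double knockout will define background. Handling, including any spinoculation, will be identical, and we will acquire enough events for about 100 positives.

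**Calculation.** From the background-subtracted positive fraction f, we will obtain r = −ln(1 − f)/MOI. We will select each arm's dose using f = 1 − exp(−r × MOI), without extrapolating beyond the pilot. We will keep f at or below about 0.2 so that most founders carry one barcode.

**Feasibility.** The required sort input is 50,000/(f × recovery). At 50% recovery, this is 500,000 cells for f = 0.2, but 100 million for f = 0.001. If it exceeds our sorter time or vector supply, the experiment will wait for the VSV-G library. Expanding a few positives would restore cell numbers but not barcode diversity.

**Reporting.** We will recheck ASCT1 and ASCT2 after sorting, since rare transductants may be unrepresentative. Survival will be calculated against the barcodes actually detected in each arm immediately before glutamine restriction.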